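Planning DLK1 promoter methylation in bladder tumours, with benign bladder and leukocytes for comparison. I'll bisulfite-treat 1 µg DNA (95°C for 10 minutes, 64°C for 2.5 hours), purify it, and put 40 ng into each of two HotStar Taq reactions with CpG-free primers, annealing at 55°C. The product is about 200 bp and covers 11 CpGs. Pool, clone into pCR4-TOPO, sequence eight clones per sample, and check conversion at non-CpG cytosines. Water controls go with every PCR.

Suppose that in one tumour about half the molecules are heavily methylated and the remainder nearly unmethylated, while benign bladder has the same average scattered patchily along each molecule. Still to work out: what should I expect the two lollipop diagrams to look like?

Bisulfite converts unmethylated cytosines so that they read as T, while methylated cytosines still read as C. Each clone preserves the pattern of one amplified molecule, so each diagram will have eight rows of 11 circles, filled where methylated.

Could cloning favour one sequence enough to make the tumour look uniform? It would need to nearly exclude one class. These short inserts are the same length and differ at no more than 11 of about 200 positions, so such strong selection is unlikely, and the CpG-free primers bind both classes. With equal recovery, the chance of all eight clones coming from one class is under 1%. Even a twofold overall bias raises it to only about 4%. A modest preference could shift the proportions, but would leave the pattern within each row intact.

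The tumour diagram should therefore show two kinds of row, with about four almost entirely filled and about four almost entirely open. A split of five to three or six to two would be ordinary sampling variation.

The benign diagram should look speckled, with most rows containing roughly four to seven filled circles at positions that vary between clones. Both diagrams will be about half filled overall, but the tumour will show horizontal stripes and the benign bladder a patchwork.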